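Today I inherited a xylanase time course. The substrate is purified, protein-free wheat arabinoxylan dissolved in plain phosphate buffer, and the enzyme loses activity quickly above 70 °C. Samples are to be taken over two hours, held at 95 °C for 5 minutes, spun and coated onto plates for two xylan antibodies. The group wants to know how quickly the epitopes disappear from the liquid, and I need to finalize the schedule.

Does heating threaten anything I am measuring? It can when the liquid comes from un-pretreated biomass, which sheds arabinogalactan and rhamnogalacturonan-I into buffer. Much of their signal can vanish on heating, probably because they are attached to proteins that precipitate. My substrate is purified arabinoxylan with no protein attached, and I am reading only xylan epitopes. That vulnerable material is absent, so I will heat-stop as planned. A time course needs sharp endpoints, and live enzyme could keep cutting while the wells dry.

1. I will prepare triplicate reactions from one substrate stock, together with substrate-only controls and enzyme-only blanks.
2. For time zero, I will mix substrate with enzyme that has already been inactivated.
3. At 5, 15, 30, 60 and 120 minutes, I will move a small sample into a capped tube in the preheated block and leave it at 95 °C for 5 minutes. Controls get the same handling.
4. I will cool and spin the tubes, collect the liquid and freeze it until the series is complete.
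5. I will choose a dilution that puts the undigested substrate within the responsive range of each antibody, and use it for every time point.
6. I will dry 50 µL onto each well, block, apply the primary and secondary antibodies with the usual washes, and develop all wells for the same time.
7. After subtracting blanks, I will divide each reading by the time-zero reading and plot that fraction against time.
8. I will measure reducing sugars in the leftover samples.

Short oligosaccharides bind poorly to plates, so a falling signal can reflect both destroyed epitopes and shortened chains. If reducing sugars rise while the substrate-only controls hold steady, I can attribute the decline to digestion.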